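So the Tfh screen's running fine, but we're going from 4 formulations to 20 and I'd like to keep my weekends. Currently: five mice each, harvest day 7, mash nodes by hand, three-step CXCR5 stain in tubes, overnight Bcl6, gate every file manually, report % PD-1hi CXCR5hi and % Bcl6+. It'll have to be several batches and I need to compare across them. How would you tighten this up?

I'd move to plates, a same-day stain and template gating, with a shared reference formulation in every batch.

1. Run five batches, each with one mouse per formulation, plus three reference mice and one or two adjuvant-only controls. That's about 25 mice per harvest, and a bad day affects every formulation equally. Randomize cages and processing order.

2. Immunize on Tuesdays or Wednesdays so day 7 falls midweek. Keep sex, age and formulation age at injection consistent.

3. Keep mechanical dissociation, but work in a multiwell plate and filter into a 96-well V-bottom plate. Stain 1 to 2 million cells per well using a multichannel and master mix.

4. Try a bright, directly conjugated CXCR5 antibody, such as L138D7 in BV421 or PE, for 30 to 45 minutes at room temperature. If separation suffers, fall back on two-step biotin and streptavidin.

5. Fix for 30 to 45 minutes in Foxp3 buffer, then stain Bcl6 for an hour at room temperature. Add Foxp3 to exclude Tfr cells. Keep the overnight stain if it separates better or suits your booking, since it adds little hands-on time.

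6. Buy one lot of each antibody, set the cytometer to fixed bead targets and use a plate loader if available. A frozen aliquot of pooled immunized cells in each run helps distinguish staining drift from immunization differences.

7. Apply one gating template, checked against naive CD4 cells and B cells. Review the plots in a single layout, adjusting per batch while blinded to formulation.

8. Keep percent PD-1hi CXCR5hi as the primary readout. Add counting beads, since frequencies can hide differences in node size. Analyze log-transformed values with formulation and batch as factors, and report fold change over the reference.

9. Replace percent Bcl6+ with Bcl6 MFI in the high, intermediate (PD-1+ CXCR5+) and naive gates. At day 7, the high gate may hold early Tfh with only intermediate Bcl6, which score positive just like GC-Tfh. This may not hold for your formulations, so before calling them GC-Tfh, check that GC B cells are present and Bcl6 clearly exceeds the intermediate level.

Before scaling up, split a few samples between the old and new protocols to check that they agree. Then retest your best three or four formulations, adding day 14 GC B cells and antibody titers.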